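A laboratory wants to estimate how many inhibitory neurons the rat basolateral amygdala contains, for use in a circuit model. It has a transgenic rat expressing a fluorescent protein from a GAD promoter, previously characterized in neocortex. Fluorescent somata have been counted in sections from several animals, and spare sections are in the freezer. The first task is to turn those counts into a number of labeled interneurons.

Stain the spare sections for excitatory and inhibitory markers, and count a fluorescent cell as an interneuron only when the markers agree.

The reason is that a cell glows whenever the transgene is active, and that activity need not track transmitter identity in every region. In GAD65-EGFP mice, labeling is selective in cortex, yet roughly a third of green basolateral amygdala cells appear to be principal neurons. That figure is tentative and cannot be borrowed for this rat.

Write the fluorescent count as G = I + E, where I is labeled interneurons and E is labeled excitatory cells. Fluorescence supplies only the sum. Interneuron subtype stains cannot isolate E, because a negative cell might belong to an untested subtype.

CaMKII staining, ideally confirmed with Slc17a7 and Gad1 hybridization, supplies the missing quantity. Across several animals, let p be excitatory-marker-positive fluorescent cells divided by fluorescent cells examined. Then E = pG, so I = (1 − p)G. Unresolved cells could lower this estimate, so report them separately. Rearranging shows that obtaining N interneurons takes at least N/(1 − p) fluorescent cells.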